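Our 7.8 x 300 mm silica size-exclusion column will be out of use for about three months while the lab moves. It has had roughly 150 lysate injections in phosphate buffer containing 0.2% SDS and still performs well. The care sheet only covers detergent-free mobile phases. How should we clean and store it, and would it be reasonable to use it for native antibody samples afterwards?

Wash out the SDS and salt, then store it in 20% ethanol, provided the care sheet allows that solvent. Work at room temperature with the detector disconnected, and avoid potassium buffers, since both cold and potassium precipitate dodecyl sulfate.

1. Run a standard and record retention, plate count and pressure for comparison after the move.

2. Remove any guard column and flush with about 75 mL of detergent-free sodium phosphate, near pH 6.8, at 0.3 to 0.5 mL/min.

3. Follow with about 45 mL of water to clear the salt.

4. Run 20% ethanol overnight at 0.2 mL/min to remove more SDS, watching the pressure. A column that performs well needs nothing harsher.

5. Plug both ends tightly and protect it from knocks and freezing. Restart slowly with water, then buffer.

I'd keep this column for SDS work and buy another for native antibodies. SDS is hard to remove completely, and traces of it or adsorbed lysate can alter recovery and apparent aggregate content. If you only need a rough check, equilibrate thoroughly and inject a well-characterised antibody several times, comparing recovery, peak shape and monomer percentage with results from a clean column. Even if it passes, don't use it for reportable aggregate measurements or material you want to recover.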